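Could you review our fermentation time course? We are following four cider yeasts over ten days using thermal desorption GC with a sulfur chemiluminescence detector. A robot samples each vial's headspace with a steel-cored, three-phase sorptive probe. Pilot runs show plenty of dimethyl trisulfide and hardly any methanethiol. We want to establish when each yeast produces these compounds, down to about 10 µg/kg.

Settle the extraction before starting the fermentations. Your detector sees only what the probe delivers, and steel-cored probes may lose methanethiol and overstate polysulfides even when their coating includes carbon. Apparent yeast metabolism could therefore be sampling chemistry, although oxidation on steel has not been established as the mechanism.

First, switch to a thin-film SPME sheet alongside one glass-jacketed PDMS stir bar, even if that requires manual loading. The sheet contributes area and the bar contributes capacity. Position both, conditioned, above 3 g of cider with internal standard in a capped 20 mL vial. Extract without agitation at 40 °C for 150 minutes and desorb them jointly.

Next, challenge the old and new arrangements with cider spiked solely with methanethiol at your 10 µg/kg target. Look for the thiol and for any gain in disulfide or trisulfide. A generous spike could conceal poor performance. Experience elsewhere is inconsistent, so this also checks your particular film and detector.

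Finally, compare extractions lasting 60 to 180 minutes, stopping when signals plateau or precision deteriorates. Calibrate in both early and late cider, because the matrix changes during fermentation.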